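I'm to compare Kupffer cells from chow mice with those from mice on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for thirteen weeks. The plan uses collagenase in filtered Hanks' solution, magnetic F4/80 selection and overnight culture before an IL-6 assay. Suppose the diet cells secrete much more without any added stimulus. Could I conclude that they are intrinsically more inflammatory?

I'd be equating "nothing added" with "nothing present". Sick tissue can bring microbes of its own, however cleanly I work, and then only one arm of the comparison is exposed.

Stellate preparations from these livers can be consistently contaminated while chow ones remain clean, probably because gut bacteria are already in the organ. I can only suspect the same after Kupffer selection, but bacteria growing overnight would raise IL-6, and I'd mistake a response in the dish for a lasting change in the cells.

So I couldn't conclude it yet. I'll give both groups penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in all buffers from digestion on, and keep antibiotics in the medium. I'll inspect spare wells and a buffer-only well daily, and test for endotoxin, since dead bacteria also stimulate.

Nor can I call every fat-laden cell a macrophage. These fibrotic livers yield fragile, green-autofluorescent cells that seem stellate despite abundant droplets. I'll check my fraction for desmin and CD45, avoiding green labels.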